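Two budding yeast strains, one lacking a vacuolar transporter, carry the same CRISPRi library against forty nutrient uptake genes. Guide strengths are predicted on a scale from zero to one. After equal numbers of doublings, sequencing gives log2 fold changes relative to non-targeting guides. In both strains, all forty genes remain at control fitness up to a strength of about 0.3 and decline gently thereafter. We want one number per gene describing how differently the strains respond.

Exponential growth makes log2 depletion proportional to a guide's growth cost. Thus d(s) = f_mutant(s) − f_reference(s), the difference between fitted fitness curves, measures differential cost at strength s. Averaging over the unit range gives signed area, to which a gap of height h and width w contributes hw.

If weak guides already drove both strains toward the fitness floor, w would shrink, and we would also need d(0). Here weak guides are harmless and declines are gradual, so that compression is absent. Rank by mean d(s) with bootstrap intervals, reading negative values as greater mutant sensitivity.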